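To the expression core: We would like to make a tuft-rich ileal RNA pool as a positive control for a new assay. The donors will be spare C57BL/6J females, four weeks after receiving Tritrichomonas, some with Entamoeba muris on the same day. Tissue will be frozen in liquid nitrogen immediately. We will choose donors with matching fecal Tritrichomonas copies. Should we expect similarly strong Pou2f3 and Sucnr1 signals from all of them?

Reply: Degradation is the usual fear with gut RNA, but immediate freezing takes care of that.

We would look instead at your selection rule, which matches animals on what they discard in the hope of matching what they retain. Those quantities can come apart when organisms in one niche are carried out less readily than the rest. Individuals that look alike by the test may then be receiving quite different stimuli.

This is probably the trouble with pellets, which may underrepresent mucus-associated protists. Some of your co-infected donors could give weaker signals, even with matching fecal copies, though this is less certain in females. Any that did would dilute the pool, and you might blame the new assay or decide that the amoeba suppresses tuft cells.

Four weeks into simultaneous co-infection, the cecum can hold less Tritrichomonas although the feces show no decline. Ileal tuft transcripts go with cecal burden, though the evidence is correlational. Please don't screen by ileal qPCR, which often fails in colonized mice, or by cecal succinate, which can be high even in weak responders.

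Use the singly colonized donors where you can, and keep each RNA separate at first. Send us about 150 mg of cecal contents from every animal, and we will quantify Tritrichomonas ribosomal DNA. Pool the donors with high cecal copies and confirmed strong transcripts, and check any weak donor's cecal burden before attributing its result to metabolism or immunity.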